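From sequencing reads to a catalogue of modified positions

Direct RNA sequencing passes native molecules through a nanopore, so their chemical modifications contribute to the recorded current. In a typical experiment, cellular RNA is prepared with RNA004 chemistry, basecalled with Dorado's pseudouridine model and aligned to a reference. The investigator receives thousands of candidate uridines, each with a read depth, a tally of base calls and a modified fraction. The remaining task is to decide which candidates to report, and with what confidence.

The decision should rest on Dorado's signal above background. The older RNA002 chemistry exposed pseudouridine through U-to-C miscalls, which makes them a tempting second criterion. Under RNA004, however, a site may be entirely modified and still be read as U nearly every time. A mismatch filter therefore discards real sites. Treating C calls as modified introduces the opposite error, since they may arise from genetic variation or misalignment.

Begin by excluding genomic variants and positions with fewer than 20 valid reads. A read is valid if it matches the reference and is classified as modified or canonical. For each remaining position, record the centred reference 9-mer, as the pore model covers nine bases.

Next, analyse unmodified in vitro transcribed RNA with the same model and thresholds. The fraction called modified for each 9-mer is its false-positive rate, f. Without this control, all calls are provisional. For a site with m modified reads among n valid reads,

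adjusted occupancy = m/n − f.

Retain values of at least 0.20 and rank them. Calls that background explains are probably artefacts. Label sites uncertain where coverage is low, sequence is of low complexity or another putative modification lies within five bases. Investigate strong mismatch with weak Dorado signal separately.

To assess the cutoffs, multiply the binomial probability of passing by the number of positions screened. With n = 20 and f = 0.02, passing takes five modified reads, which chance supplies about 40 times per million positions. Systematic errors are not included.

Replicates should be compared, but only independent support, such as chemical mapping in the same cell type, confers high confidence. Absence from such a map does not establish an artefact.

Reports from different laboratories are mixed. Partial occupancy remains unvalidated, and some contexts may still miscall strongly, so test key sites using matched modified and unmodified oligonucleotides. Recalibrate whenever the model changes, and do not extend the procedure to RNA002.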